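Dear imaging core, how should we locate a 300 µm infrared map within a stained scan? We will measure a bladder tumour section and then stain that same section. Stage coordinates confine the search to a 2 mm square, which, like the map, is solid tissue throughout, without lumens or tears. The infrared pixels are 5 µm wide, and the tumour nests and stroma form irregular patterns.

Anatomy changing between slices is the usual worry, but you are imaging one section twice.

Your search will rank many windows on a similarity score, and rankings mislead when some candidates have more of an irrelevant trait that raises it. In learning tasks, for instance, people with strong habits score as explorers merely by sticking with an option that has stopped paying. For mutual information, the troublesome trait is bare glass mixed with tissue: a tissue cluster lying on glass counts as agreement, drawing the match toward background. That requires some glass to land on, however, and neither your map nor any candidate window contains any. A background penalty would be zero everywhere.

Use ordinary mutual information, then. Bring the scan to 5 µm pixels, run k-means with eight spectral and ten stain clusters, and take the highest-scoring position within your square. Finish with the customary overlay of nests and stroma.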